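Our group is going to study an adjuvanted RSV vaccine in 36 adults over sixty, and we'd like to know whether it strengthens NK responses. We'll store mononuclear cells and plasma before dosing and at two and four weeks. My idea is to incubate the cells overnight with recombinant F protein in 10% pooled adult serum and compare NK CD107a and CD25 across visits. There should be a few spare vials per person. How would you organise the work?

Test the cells and the antibodies separately. With seasonal influenza, antigen in pooled adult serum induces both your markers before vaccination, and they scarcely change afterward if the serum stays the same. That pattern isn't established for your antigen or for adjuvanted vaccines, and results vary from lab to lab, so use your spare vials for a pilot.

1. Add IFN-γ to the panel and record cytomegalovirus serostatus, so that you can examine the two groups separately.
2. Pass part of one serum lot over protein G and keep the rest intact. Check depletion with an anti-F ELISA, aiming for about 95% removal.
3. For several donors, thaw all visits together and allow a cytokine-free rest of 4–6 hours.
4. Plate 200,000 cells per well in 10% intact or depleted serum, with and without F protein. Add anti-CD107a immediately, add monensin and brefeldin A at 15 hours, and harvest at 18.
5. For faint responses, try 12.5 pg/ml IL-12 with 10 ng/ml IL-18, alongside wells given only those cytokines. For seropositive donors, also try 5 ng/ml IL-12 with 50 ng/ml IL-18 and no antigen.
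6. Compare the sera. Lower CD107a and CD25 with steady IFN-γ after depletion means you can go on. If IFN-γ moves too, keep every comparison of visits within one medium. If nothing drops, redo the ELISA.
7. Separately, give aliquots of the same baseline cells pre-dose or two-week plasma, with and without antigen, and read CD107a after six hours. A change in either direction is enough to proceed. Otherwise, try four-week plasma, another culture length or another form of antigen before deciding there is no effect.

For the full study, judge cellular change by group IFN-γ responses in one serum lot, stratified by cytomegalovirus status. Judge antibody change by CD107a with paired plasma, under the conditions your pilot supports.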